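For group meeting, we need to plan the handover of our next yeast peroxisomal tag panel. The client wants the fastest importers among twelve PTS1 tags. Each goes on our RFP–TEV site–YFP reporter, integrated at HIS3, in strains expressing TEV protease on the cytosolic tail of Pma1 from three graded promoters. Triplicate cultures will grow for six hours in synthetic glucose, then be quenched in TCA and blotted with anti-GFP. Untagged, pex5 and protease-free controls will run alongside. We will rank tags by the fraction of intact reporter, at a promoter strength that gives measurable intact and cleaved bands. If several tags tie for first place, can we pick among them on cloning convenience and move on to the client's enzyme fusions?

We first need to know whether a tie would mean similar import speeds or merely that every good tag had enough time to get in. With a simple localization readout, six hours could easily flatten the ranking. Here, though, each reporter molecule risks cleavage for as long as it stays in the cytosol, and is protected once imported. The intact fraction therefore reflects import speed relative to cleavage speed, and growing the cells longer should not let a slow tag catch up.

With very little protease, nearly everything would survive, and with a great deal, nearly everything would be cut. Either extreme could give us false ties, but we have three promoter strengths and will rank where both bands are measurable. As long as that holds for the leaders, compared at the same strength, a substantially faster tag should leave visibly more intact protein.

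Could cleavage happen somewhere misleading? Anchoring TEV to Pma1 should keep it out of the peroxisome, and TCA should stop it from reaching imported reporter during lysis. The cleaved YFP still carries its tag and can be imported, but it stays the smaller band, so we still count it correctly. Untagged and pex5 controls show how much survives without import, while the protease-free strain reveals unrelated breakdown.

We might also worry about overloading Pex5. A common integrated construct should keep the load similar across tags, and tags that recruit the receptor poorly ought to suffer more cleavage, which is what we want to detect. The client's enzymes could change tag accessibility or demand more of the pathway, so the order may not transfer exactly. That is a real uncertainty, but only the fusions themselves can resolve it.

So yes, we run the panel as designed, treat tags tied within replicate scatter as practically equivalent, and take the easiest to clone into the client's enzymes.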